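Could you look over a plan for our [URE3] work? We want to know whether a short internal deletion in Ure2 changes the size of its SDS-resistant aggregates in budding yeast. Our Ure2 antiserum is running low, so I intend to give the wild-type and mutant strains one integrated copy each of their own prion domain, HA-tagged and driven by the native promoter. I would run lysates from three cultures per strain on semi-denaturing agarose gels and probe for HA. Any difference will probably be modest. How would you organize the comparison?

Your tag sits on a prion domain without its folded partner, and that shortened protein will join the aggregates you want to measure. With Sup35, this can change the answer. In strong [PSI+] yeast of the 74-D694 background, deleting residues 98–111 slightly enlarges the aggregates, and a matching tagged fragment erases the difference, even as one copy under the native promoter. Some other Sup35 mutants escape this masking. Whether Ure2 is susceptible is unsettled, so spend your remaining antiserum as follows.

1. Grow wild type and mutant with no tagged construct, and confirm on a fully denaturing blot that their Ure2 levels match.

2. Compare their aggregates on one agarose gel with anti-Ure2, and repeat with independent cultures. This is the most important step, because your size claim will rest on this pair.

3. For routine HA detection, integrate tagged full-length Ure2, matching each strain's allele. Choose a tag position that leaves the protein functional and the prion stable. A full-length tracer preserves the Sup35 deletion's shift, which makes it the sensible first choice here.

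4. Confirm that these tagged strains reproduce the result from step 2. They still carry an extra gene copy.

5. If you would rather keep the fragment, run both alleles with and without it on a single gel, again with anti-Ure2 and independent cultures. Keep it for sizing only if the difference consistently holds its direction and approximate magnitude.

That last comparison can clear the fragment only if the untagged pair shows a reproducible shift. Passing it also does not validate any later chaperone-binding measurements.

Start with the untagged strains, build the full-length constructs while those gels run, and adopt them once the two results agree.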